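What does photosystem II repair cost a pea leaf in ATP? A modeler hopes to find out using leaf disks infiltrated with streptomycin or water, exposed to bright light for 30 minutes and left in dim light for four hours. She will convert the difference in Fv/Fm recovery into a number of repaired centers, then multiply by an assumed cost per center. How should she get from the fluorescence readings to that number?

Fv/Fm recovers both when damaged centers are repaired and when sustained quenching relaxes, a process linked to the epoxidation of zeaxanthin. As a rough accounting:

Recovery in water = repair + relaxation in water.

Recovery in streptomycin = relaxation in streptomycin.

Subtraction therefore isolates repair only if the relaxation terms cancel. But streptomycin slows zeaxanthin epoxidation in detached pea leaves after moderate light stress, even when Fv/Fm matches controls. Any recovery lost this way would be counted as repair and charged ATP.

Testing the cancellation requires pigment data. Freeze replicate disks from both treatments before exposure, at its end and during recovery, each after five minutes of darkness and an Fv/Fm reading. Extract in acetone, centrifuge, filter and measure zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) by reversed-phase HPLC. Counting antheraxanthin as half converted gives the de-epoxidation state:

DEPS = 100 × (Z + 0.5A)/(V + A + Z).

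Expect DEPS roughly ten percentage points higher with streptomycin at four hours. This reveals the confound without correcting it. On finding that excess, she should report the gap as streptomycin-sensitive recovery and keep it out of the ATP budget as a count of repaired centers.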